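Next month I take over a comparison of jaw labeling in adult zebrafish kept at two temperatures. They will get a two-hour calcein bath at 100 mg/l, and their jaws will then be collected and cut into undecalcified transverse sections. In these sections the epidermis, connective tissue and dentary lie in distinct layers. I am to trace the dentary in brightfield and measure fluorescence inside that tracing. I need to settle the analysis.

What could contribute to this number besides bone? When an intact jaw is outlined after a calcein bath, the outline includes the skin, where the keratinized caps of breeding tubercles also stain. In adults that staining comes and goes, so a whole-jaw value can shift without any change in mineralization.

Here, though, I am measuring inside the dentary on a cut section. The epidermis is a separate layer outside my tracing, so its caps are not in the pixels I average, whether they happen to be bright or dark that day. The ordinary measurement is the right one.

I'll choose sections at matching anatomical levels, keep their thickness the same, and photograph them all at fixed settings without saturating the bone. With the temperature labels hidden, I'll trace the dentary in brightfield, transfer the outline to the fluorescence image, and subtract background from the mean intensity. Sections from one animal are not independent, so I'll average them to one value per fish and compare the two temperatures on those values.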